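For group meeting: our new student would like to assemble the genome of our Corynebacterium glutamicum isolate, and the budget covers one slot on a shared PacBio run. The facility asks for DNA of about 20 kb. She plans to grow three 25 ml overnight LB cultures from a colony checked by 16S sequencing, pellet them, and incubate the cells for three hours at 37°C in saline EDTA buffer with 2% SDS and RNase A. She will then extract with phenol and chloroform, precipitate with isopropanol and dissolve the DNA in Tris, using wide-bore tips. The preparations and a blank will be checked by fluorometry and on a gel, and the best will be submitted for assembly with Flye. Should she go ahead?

We have only one slot, so we should think about what could spoil the DNA before it gets there. Shearing seems a modest risk, since phenol extraction with wide-bore tips normally leaves fragments above 20 kb. A colony checked by 16S makes the wrong organism unlikely, and a genome of roughly 3.3 Mb should be straightforward for Flye. Three 25 ml cultures ought to contain plenty of DNA.

But will the cells open? Corynebacterium has thick peptidoglycan linked to arabinogalactan and covered by mycolic acids, and nothing in her buffer digests that wall. SDS and EDTA work well on E. coli, but here we would expect most cells to survive structurally intact, even after three hours, and be discarded at the phenol interface. We cannot be certain for this isolate, but very low yield looks the likeliest failure.

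Would her checks explain it? Fluorometry would show little DNA, but unbroken cells, a lost pellet and poorly dissolved DNA would all give that reading. The blank only reveals reagent contamination, and three identical preparations would probably fail together. Even a faint band could mislead us, since it might come from the few cells that had already died, or from an easily lysed minor contaminant. Picking the best tube would not fix that, whereas seeing the bulk of the cells disappear during lysis would tell us where the DNA came from.

She should go ahead only after adding a wall digestion. We would resuspend each pellet in Tris-EDTA with 20 mg/ml lysozyme for about two hours at 37°C before adding the salt and SDS, which would otherwise inhibit the enzyme. She should try one pellet first, keeping the others frozen, and confirm that it turns viscous and loses most intact cells under the microscope before adding phenol, extending the digestion if it does not.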